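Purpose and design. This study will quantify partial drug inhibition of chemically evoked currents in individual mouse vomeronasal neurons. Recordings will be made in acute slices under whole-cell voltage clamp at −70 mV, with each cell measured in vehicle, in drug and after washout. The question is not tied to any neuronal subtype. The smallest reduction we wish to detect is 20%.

We will screen apical neurons for responses to 10 nM 17β-estradiol 3,17-disulfate (E1050) and calculate 1 − I(drug)/I(control) within each responder. Although 1:100 urine activates many more cells, its currents of roughly 3 pA would leave a 20% reduction at the noise level. We therefore accept longer screening in exchange for currents of around 500 pA, where the same reduction is about 100 pA. Evidence for this amplitude is limited, so we will confirm it with our own mice and internal solution before testing drugs.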